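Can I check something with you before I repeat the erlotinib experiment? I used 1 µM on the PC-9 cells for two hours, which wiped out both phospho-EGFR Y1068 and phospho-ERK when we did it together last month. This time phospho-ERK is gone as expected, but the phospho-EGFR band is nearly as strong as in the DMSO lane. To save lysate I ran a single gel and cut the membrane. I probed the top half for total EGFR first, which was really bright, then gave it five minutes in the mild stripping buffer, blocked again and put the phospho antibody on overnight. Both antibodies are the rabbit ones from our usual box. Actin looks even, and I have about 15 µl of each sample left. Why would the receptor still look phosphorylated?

You're most likely seeing leftover total EGFR antibody. Five minutes of mild stripping often won't clear a really bright band, and because both primaries are rabbit, your secondary detects either one at the same position. The loss of phospho-ERK suggests the erlotinib worked, so I wouldn't repeat the treatment yet.

Run the remaining lysate on a fresh gel and probe for phospho-Y1068 first, blocking in 5% BSA in TBST. If about 7 µl gives you enough protein (roughly 10 µg is usually plenty for EGFR in PC-9), load two sets and probe phospho and total separately. Otherwise, load one set and do total last.

To check the old membrane, strip it the same way, reblock, and apply secondary alone. A band at about 175 kDa shows that antibody survives your strip, although a blank won't rule out carryover because it has now been stripped twice. You can also try rescuing it with SDS and mercaptoethanol stripping buffer for 30 minutes at 50°C, washing well and confirming it is blank with secondary before reprobing.

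If the band persists on a fresh membrane, check that you have the right antibody tube, then repeat with a fresh erlotinib aliquot at 0.1 and 1 µM. For future blots, a mouse total EGFR antibody and two-colour fluorescent detection would avoid stripping altogether.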